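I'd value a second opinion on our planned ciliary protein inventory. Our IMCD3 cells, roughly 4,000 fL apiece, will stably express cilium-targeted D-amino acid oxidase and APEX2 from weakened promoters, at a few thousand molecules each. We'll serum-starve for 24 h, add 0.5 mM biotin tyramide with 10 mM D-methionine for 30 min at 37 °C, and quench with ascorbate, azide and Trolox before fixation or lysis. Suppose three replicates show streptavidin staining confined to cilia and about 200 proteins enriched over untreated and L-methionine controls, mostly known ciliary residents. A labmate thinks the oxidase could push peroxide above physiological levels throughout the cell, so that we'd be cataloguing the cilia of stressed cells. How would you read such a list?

I'll start with how much peroxide the oxidase could make, because neither control produces it and any resulting stress would not cancel. Taking roughly 3,000 enzymes at 100 turnovers per second gives 300,000 molecules per second, or about 0.1 µM per second in 4,000 fL. That would reach around 200 µM in half an hour if it accumulated, but peroxiredoxins and other scavengers clear cytosolic peroxide with rate constants of roughly 10 to 100 per second. The steady increase is therefore about 1 to 10 nM, even before APEX2 consumes any or some escapes into the medium. Cell-wide stress would need production tens to hundreds of times higher.

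The cilium itself is less than a femtolitre, so I could imagine micromolar peroxide there, together with tyramide radicals. That also has no counterpart in the controls, and it might alter a redox-sensitive protein or its trafficking over 30 minutes. However, APEX2 consumption and rapid diffusion limit the buildup. To undermine an inventory, it would have to replace a substantial part of the ciliary contents, which fits poorly with a list dominated by known residents.

I also ask whether enzyme outside the cilium could contribute. L-methionine controls for amino acid loading, endogenous biotinylated proteins and bead binding, but not for D-methionine-dependent labelling by enzymes in transit. Weak expression, confined staining and the list's composition all suggest that this contribution is small, although it could explain individual unfamiliar hits.

I would read the list as a credible inventory of proteins accessible to labelling in serum-starved IMCD3 cilia over that half hour, including some passing through. Your labmate's cell-wide stress is unlikely at this enzyme abundance. I would confirm new candidates by localization in cells given no labelling reagents, and would not treat absence from the list as absence from cilia.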